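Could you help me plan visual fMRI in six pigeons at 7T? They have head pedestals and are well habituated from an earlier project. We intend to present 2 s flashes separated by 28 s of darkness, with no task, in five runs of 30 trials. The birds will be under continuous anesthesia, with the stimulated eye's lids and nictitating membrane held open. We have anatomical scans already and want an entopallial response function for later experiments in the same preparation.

The standard approach is to present flashes passively and average them, and its weakness is that habituated, unsedated pigeons drift off and close their eyes. Such birds need overnight water restriction and a drink with each flash. Yours, however, are anesthetized with the eye held open. The drug sets their state, and light reaches the retina every time. Go ahead passively, and offer no water, which they could aspirate.

1. Secure the pedestal, keep the cornea moist, and hold temperature, breathing and anesthetic depth steady.

2. Acquire single-shot fast spin-echo images, which cope with the air spaces in the skull. Set the repetition time to 2 s and the effective echo time to about 42 ms, and place saturation bands over the eyes.

3. Present your planned schedule, then mask the eyes and correct for motion.

4. Define the responsive entopallium from the first run, and set that run aside so that voxel selection cannot inflate the estimate.

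5. Detrend the regional signal from the other four runs. Express each trial as percent change from the 2 s before onset, and average.

6. Fit the flash boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], using g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). Initialize at α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25. The undershoot is hard to pin down, so take its bounds from a pilot session.

7. Inspect each bird's residuals and compare early with late runs. If responses decline, look at the physiological records and the cornea.

Awake pigeons peak at around 1% roughly 5 s after onset, although that guide rests on limited evidence. Anesthesia can reduce or delay the response, so let amplitude and timing vary, and use your own fitted curve for the later experiments.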